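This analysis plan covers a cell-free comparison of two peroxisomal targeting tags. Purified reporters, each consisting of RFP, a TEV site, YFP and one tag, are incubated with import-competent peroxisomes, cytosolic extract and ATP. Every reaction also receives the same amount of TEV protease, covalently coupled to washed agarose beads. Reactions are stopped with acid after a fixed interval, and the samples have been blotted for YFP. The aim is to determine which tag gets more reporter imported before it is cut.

Most people would first compare intact bands, and that is appropriate here. Blots undercount import when soluble protease can accompany folded cargo into peroxisomes and keep cutting, as probably happens in cells. Our protease is fixed to beads far too large to enter, so imported reporter is protected.

We will divide intact signal by the sum of intact and cleaved signals in each lane, using unsaturated exposures. Reactions without peroxisomes will confirm that exposed reporter is cut essentially to completion. The tag with the larger intact fraction across replicates will be ranked faster.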